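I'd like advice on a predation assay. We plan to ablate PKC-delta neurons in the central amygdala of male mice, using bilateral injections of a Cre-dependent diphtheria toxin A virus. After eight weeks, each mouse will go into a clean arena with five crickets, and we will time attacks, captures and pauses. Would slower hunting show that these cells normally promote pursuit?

First film ablated and control mice entering fresh cages at eight weeks, score seizures blind on the modified Racine scale, and review unexplained deaths. Ablating this region's GABAergic neurons broadly makes essentially all males epileptic by then, in my view by depriving the posterior basolateral amygdala of feedback inhibition. Over a third die by four months. Removing one subtype might also cause epilepsy, making seizures look like hesitant hunting. If you see twitching, clonus, falls or unexplained stillness, try synchronized video and EEG during hunting before crediting these cells with pursuit.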